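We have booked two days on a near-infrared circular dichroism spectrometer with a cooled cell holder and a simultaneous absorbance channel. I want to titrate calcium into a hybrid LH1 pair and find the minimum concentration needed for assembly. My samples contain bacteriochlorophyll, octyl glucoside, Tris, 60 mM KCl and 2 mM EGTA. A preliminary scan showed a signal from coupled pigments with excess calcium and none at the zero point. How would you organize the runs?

Spend the first day on the zero point, because the idea of a minimum requirement depends on it. A barely stable hybrid can lose all calcium-free assembly at an ionic strength of roughly 0.06 M, which your KCl supplies by itself. Your curve could rise from nothing even though the pair assembles unaided near 0.02 M. Circular dichroism is as vulnerable as absorbance, since the loss happens in the sample.

1. Tally every ion using I = ½Σcz², with c in moles per liter and z the charge. EGTA carries multiple charges, so count it and its counterions.

2. Drop the KCl and keep any chelator minimal. Dissolving 221 mg Tris hydrochloride with 435 mg Tris base per 100 mL gives pH 8.5 and I near 0.015 M without back-titration. Avoid the customary phosphate, which reaches about 0.12 M and takes calcium out of solution. Wild type assembles even in that buffer, so a fine wild-type spectrum would not validate your conditions.

3. Add pigment to the matched hybrid α and β chains. Follow B820 absorbance while lowering octyl glucoside from 0.9% to 0.75% and then about 0.64%, and settle where it forms best.

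4. Run two halves of that preparation at 4 °C, one without calcium and one with 5 mM CaCl₂. Also run a calcium-free sample containing 15 mM NaCl, which mimics the added ionic strength.

5. Repeat the pair at several higher salt levels. Support for the 0.06 M figure is slim, so your hybrid needs its own check.

6. Use the absorbance channel to quantify B820 and LH1 against free pigment, treating band position and dichroism shape as separate questions.

Fill in the calcium titration at low salt on the second day. If the curve starts above zero, describe any rise as fold enhancement at the stated ionic strength. If it still starts at zero, claim only that calcium-free assembly was undetectable in those conditions.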